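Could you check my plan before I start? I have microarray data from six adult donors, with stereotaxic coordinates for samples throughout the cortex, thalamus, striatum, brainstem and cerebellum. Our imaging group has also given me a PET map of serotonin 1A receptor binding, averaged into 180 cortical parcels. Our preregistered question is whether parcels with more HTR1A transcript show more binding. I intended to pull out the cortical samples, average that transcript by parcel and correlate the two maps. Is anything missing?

Your plan is sound. Dropping noncortical tissue early can hurt when you are learning spatial gradients from many genes, as in partial least squares of expression against coordinates. There, contrasts between structures help determine the gene weights, even if the final target is cortical. Your predictor is one transcript chosen in advance. You have no weights to learn, so thalamic or cerebellar samples have nothing to contribute to this correlation.

1. Select the cortical samples and a reliable HTR1A probe, without consulting the PET values.
2. Standardize the transcript across each donor's cortical samples.
3. Assign samples to the PET parcels, then average within donors and across donors. Leave out unsampled parcels.
4. Calculate the Spearman correlation with binding.
5. Compare it with the correlations obtained by randomly rotating one map on the cortical sphere, since smooth maps can resemble each other by chance.
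6. Repeat with each donor omitted to see whether one brain drives the answer.

Report the outcome as an association across cortical regions, remembering that transcript abundance need not track receptor protein closely.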